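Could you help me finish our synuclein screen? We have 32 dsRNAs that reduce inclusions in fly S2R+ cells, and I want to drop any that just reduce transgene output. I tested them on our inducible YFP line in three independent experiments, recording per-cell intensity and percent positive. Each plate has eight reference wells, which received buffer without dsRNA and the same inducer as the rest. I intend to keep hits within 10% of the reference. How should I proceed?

Your comparison is sound, so go ahead. Filters like this become too lenient when the reference is a supposedly inert dsRNA that lowers expression by silencing a host gene. Hits with a similar loss then appear harmless. Your reference wells received only buffer and inducer, so they contain no sequence that could cause that problem. Matching them means matching normal induced expression, and your ratios need no correction.

Here is the plan.

1. On each plate, divide each hit's background-subtracted YFP intensity per cell by the average for the eight reference wells. Look at percent positive too, but base the decision on intensity, because cells can fade considerably and still count as positive.

2. Calculate one ratio per hit for each experiment, then combine the three into an estimate with a confidence interval. Wells from the same experiment do not count as independent repeats.

3. Check that 10% is a suitable limit. Run an inducer dilution series in the YFP and synuclein lines, and find the smallest expression drop that noticeably reduces inclusions. Keep your limit if it lies below that drop, and tighten it otherwise.

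4. Apply the filter. Keep hits that lie within the limit, set aside those clearly below it, and repeat any whose intervals are too wide to call.

5. Make a second dsRNA for each retained gene that does not overlap the first, and test it in both lines. The library reagents can have off-targets of their own, so the new one should also reduce inclusions while preserving YFP.

6. Order the confirmed genes by their remaining expression change, and begin follow-up with those nearest the reference.

You can then report that these knockdowns reduced inclusions while reporter expression stayed within your stated limit of identically induced, buffer-treated cells.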